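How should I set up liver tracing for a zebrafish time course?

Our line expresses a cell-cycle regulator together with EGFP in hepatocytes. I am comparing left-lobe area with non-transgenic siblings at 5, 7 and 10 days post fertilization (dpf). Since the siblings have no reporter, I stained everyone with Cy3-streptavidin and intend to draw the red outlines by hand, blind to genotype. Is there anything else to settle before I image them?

Yes, capture EGFP as well. Streptavidin detects endogenous biotin, and a transgene that upsets hepatocytes can abolish the signal in carriers alone. With UHRF1 overexpression, this happens between 5 and 7 dpf. Neither blinding nor careful drawing recovers unstained tissue, and excluding dark livers could eliminate your older transgenics.

Inspect every age for green liver that lacks red. Good staining in siblings processed alongside argues against a bad batch. If red covers the whole liver in all groups at all ages, your plan stands.

Otherwise, take transgenics at an age with both signals, probably 5 dpf, and draw each lobe independently in both channels, avoiding gut and yolk. Compute d = ln(EGFP area / Cy3 area). You want the confidence interval of exp(mean d) near one, compared with your expected effect, and no dependence of d on size. Then use EGFP for transgenics and Cy3 for siblings at every age, and say so. If the labels disagree, use sections or an independent reporter.

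This rests on a single model and assumes that agreement persists, so verify some 10 dpf livers anatomically.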